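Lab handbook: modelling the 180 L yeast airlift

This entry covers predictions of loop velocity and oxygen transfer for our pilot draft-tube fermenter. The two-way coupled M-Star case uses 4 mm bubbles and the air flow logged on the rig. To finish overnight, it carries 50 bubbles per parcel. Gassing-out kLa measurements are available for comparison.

1. Look up the third-law coupling exponent. M-Star has shipped with 0.5, which scales parcel force by the square root of bubble count and would roughly halve our circulation.
2. Change it to 1, so every bubble contributes its push. Smaller parcels are a poor remedy, since even ten should lose about a third of the velocity.
3. Verify time-averaged velocity against a run with one bubble per parcel, because kLa can look right despite sluggish flow.
4. Recheck stability before modelling plant vessels, where full coupling can overload single cells.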